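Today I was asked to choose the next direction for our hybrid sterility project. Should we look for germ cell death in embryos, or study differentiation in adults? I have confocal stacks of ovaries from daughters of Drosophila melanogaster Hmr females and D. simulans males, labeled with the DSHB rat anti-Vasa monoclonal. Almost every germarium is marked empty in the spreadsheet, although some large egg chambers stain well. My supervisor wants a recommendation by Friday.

Ordinarily I would read dark germaria as lost germline and pursue earlier development, but this stain can be dark with germ cells present. The monoclonal does not bind simulans Vasa, the only form detectable in these hybrids from germarium through stage 3. Large chambers light up because melanogaster Vasa arrives afterward. My recommendation must wait for a recount with an antibody that I have verified on germaria of each parent species. Much of the loss may be real. Since support for the delay is only qualitative, I will run both antibodies together to check our flies.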